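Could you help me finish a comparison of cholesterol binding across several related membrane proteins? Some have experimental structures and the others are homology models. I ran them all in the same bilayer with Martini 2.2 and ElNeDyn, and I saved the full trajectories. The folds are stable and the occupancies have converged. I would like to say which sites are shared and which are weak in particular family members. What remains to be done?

First establish that the grooves kept their shapes. Your network secures backbone beads, but a large side chain can leave the core and block or create cholesterol contacts. Converged runs may all contain that error.

Map your atomistic structures to beads. For bulky residues in or beside each site, including sites known from homologs, measure the distance from the outermost bead to a core backbone bead. Follow it through your trajectories and look for persistent exposure to lipid.

Treat a flip as artificial when experimental structures and atomistic simulations agree on an inward pose. Your homology models alone are weaker support.

Next, calculate occupancy separately in native and flipped frames. If an artificial flip changes it, or native frames are too rare to judge, rerun from the correct pose with that distance restrained during both equilibration and production. Choose the stiffness to match atomistic orientations, and handle equivalent positions consistently across the family.

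Confirm the geometry, check that distant sites hold steady, and report both sets of occupancies. How widespread such flips are is unknown, and an intact groove may simply bind weakly.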